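A tiny P value seems to prove that a drug slows aging in mice, as opposed to lowering their baseline mortality. Yet that division of the benefit can change sharply in another cohort, probably because the fitted parameters offset each other while husbandry alters death times. An error estimate covers only what was allowed to vary.

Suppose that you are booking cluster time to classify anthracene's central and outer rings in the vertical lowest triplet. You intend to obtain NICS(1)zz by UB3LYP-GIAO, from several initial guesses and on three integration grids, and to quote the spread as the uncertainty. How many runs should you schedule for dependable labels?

No number of these runs will suffice, because they all belong to one "cohort", the functional. Their spread will be tiny, and will lend confidence to an antiaromatic label for outer rings that CASSCF finds nonaromatic. Unlike a mouse experiment, this calculation gains nothing from fresh replication unless the method changes.

For small-acene triplets, UB3LYP exceeds full π-space CASSCF by about 10–30 ppm. This unexplained bias persists when spin contamination is negligible. Book the time as follows.

1. Schedule one state-optimized CASSCF-GIAO job with 6-311G(d) and fourteen π electrons in fourteen orbitals.
2. Confirm the state by its symmetry and dominant configurations, and use only the orbital contribution to the shielding.
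3. If that job is unaffordable, schedule one UB3LYP and one UHF run with identical geometry and basis. UHF usually errs toward aromaticity.
4. Report both values, without treating them as strict bounds. Accept shared labels, and call modest values straddling zero probably nonaromatic.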